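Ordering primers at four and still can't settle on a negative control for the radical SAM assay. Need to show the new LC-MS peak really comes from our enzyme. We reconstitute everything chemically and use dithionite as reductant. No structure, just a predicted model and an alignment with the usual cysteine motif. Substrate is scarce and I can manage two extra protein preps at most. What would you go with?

Order primers to change all three cysteines of the radical SAM motif to alanine. They're close enough for one primer pair, and your alignment is sufficient to choose them. The triple mutant cannot bind the catalytic cluster, whereas a single substitution sometimes retains activity because chemical reconstitution can fill the weakened site.

1. Use one prep for the mutant, purified and reconstituted exactly like wild type. It then controls for host contaminants and for chemistry caused by iron, sulfide and dithionite. Use fresh resin to avoid wild-type carryover.

2. Keep the second prep in reserve. If the triple mutant is insoluble, change just two cysteines of the motif to alanine. Order that pair today too. A double is more likely to be inactive than a single, though it could still make a little product.

3. Run wild type, mutant and wild type without SAM side by side, at matched protein concentrations. Keep your working conditions, or start around 0.5 mM SAM and 1 to 2 mM fresh dithionite. Reactions of 20 µL should save substrate while leaving enough to inject.

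4. If substrate allows, add a protein-free mock reconstitution with all the assay components, then a reaction without dithionite. The mock and heat-inactivated wild type are also your fallback if neither mutant behaves, though they can't exclude a contaminating enzyme.

5. Follow 5'-deoxyadenosine, at m/z 252.1 in positive mode, alongside your peak. Dithionite often drives uncoupled SAM cleavage, so you may be able to compare the preps without spending any substrate. For the same reason, deoxyadenosine alone doesn't demonstrate substrate turnover.

Don't be alarmed if the mutant is brown, since adventitious iron sulfide or an auxiliary cluster can color it. Inject the negatives before wild type to avoid LC carryover. A peak that grows with time, requires both SAM and substrate, and is absent with the soluble mutant makes a convincing case.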